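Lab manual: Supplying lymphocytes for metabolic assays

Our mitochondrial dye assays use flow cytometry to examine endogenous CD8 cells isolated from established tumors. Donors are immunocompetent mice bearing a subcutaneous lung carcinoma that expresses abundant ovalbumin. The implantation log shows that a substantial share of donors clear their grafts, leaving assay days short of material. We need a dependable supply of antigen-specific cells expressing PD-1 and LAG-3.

1. Begin with a pilot comparing the regimen below with isotype antibody for take, growth and cell yield. Its support comes from pancreatic tumors only.
2. Give each donor one 200 µg intraperitoneal dose of CD8-depleting antibody when implanting 2.5–5 million cells. Raising cell number leaves rejection active, while suspending the CD8 response can make every donor productive.
3. Withhold further antibody. The growing graft continues to provide antigen, which likely explains why returning CD8 cells accumulate heavily and acquire exhaustion markers.
4. Sample blood within days, then weekly, using an unblocked detection antibody, because recovery varies between depleting clones.
5. Isolate cells around day 21, once counts have rebounded and within humane limits. Include a peptide-stimulated interferon gamma assay, since PD-1-positive cells may still function.
6. If donors receive immunotherapy, add undepleted donors on the same regimen and measure CD103 on multimer-positive cells in both sets. Restored numbers can conceal altered residency, and briefly suppressing the response to implantation can stop radiation plus anti-CTLA4 from curing tumors. That risk is untested for treatment begun three weeks after depletion.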